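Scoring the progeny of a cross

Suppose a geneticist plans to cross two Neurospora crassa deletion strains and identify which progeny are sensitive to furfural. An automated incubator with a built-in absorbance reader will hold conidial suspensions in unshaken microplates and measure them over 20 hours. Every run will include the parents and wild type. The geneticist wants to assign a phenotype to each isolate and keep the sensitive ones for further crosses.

Grow every isolate on agar as well as in the reader before calling it normal. At 60 mM furfural, a Neurospora deletion can fall well behind wild type on agar and still match it in static liquid. Automation does not recover a difference that the culture fails to show. Early absorbance possibly reflects germination and initial biomass more than sustained extension. Alternatively, the defect may require more severe stress, as that dose halts wild type for around 40 hours on agar and only about five in liquid.

Prepare both formats at 0, 15, 30 and 60 mM, since moderate and strong doses can reveal different mutants. On agar, mark colony fronts over several days, noting when growth resumes and how quickly it then proceeds. Calculate relative extension as the treated rate divided by the same isolate's untreated rate. Comparing this value with wild type's separates sensitivity from general slowness.

For the reader, one serviceable recipe is 2 × 10^6 conidia/ml in 200 µl of Vogel's medium with 1.5% sucrose at 34 °C. Collect absorbance at 490 nm every 15 minutes, subtract blanks of equal furfural concentration, and extract both lag and final growth. Separately, count germinated conidia after four and six hours in 0 and 30 mM furfural, because neither growth assay reliably captures germination.

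Repeat any difference. If it recurs, restore the deleted gene, taking each in turn for a double mutant, and rerun the assay that revealed it. If the wild-type response returns, attribute the phenotype to that deletion. If it does not, verify that the restored gene is expressed and look for another mutation.

Keep every isolate with a reproducible difference on any measure, and set aside only those that match wild type on all of them.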